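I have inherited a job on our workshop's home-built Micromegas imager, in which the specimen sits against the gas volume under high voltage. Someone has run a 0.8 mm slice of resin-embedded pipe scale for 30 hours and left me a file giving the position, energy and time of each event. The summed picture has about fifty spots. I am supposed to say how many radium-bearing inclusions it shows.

I should plot each spot's counts in about 25 equal time bins before calling it an inclusion. Long-lived sources stay steady within counting noise, air pockets tend to climb for hours and plateau, and dust or electronic discharges usually fade. Our imager also puts the specimen under high voltage in gas, so pockets in a slice well above 100 µm could mimic weak inclusions. Spectra won't reliably separate them, and shifting the slice just carries them along. Timings on our design are untested, so I'll also run a bubbly resin blank.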